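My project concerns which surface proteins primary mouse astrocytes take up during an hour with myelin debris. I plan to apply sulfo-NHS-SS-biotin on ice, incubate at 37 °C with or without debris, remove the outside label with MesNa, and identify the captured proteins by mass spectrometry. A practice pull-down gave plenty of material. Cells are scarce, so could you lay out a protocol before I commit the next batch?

Spend a few wells learning how much of that material is really internal. Biotin that MesNa leaves outside binds the beads equally well. Even for HeLa, the leftover varies by lab from less than 0.1% to about 2%, and your astrocytes will have their own uptake too.

Prepare three labeled samples: unstripped, stripped without warming, and stripped after warming. Read them by flow cytometry after fixation, permeabilization and fluorescent streptavidin staining. As fractions of the first, the second is the residual r, and the third minus the second approximates uptake f. Compare r with a nonreducing blot of serially diluted, unstripped lysate. Contamination equals r(1 − f)/[f + r(1 − f)], so slowly internalized proteins suffer most.

After uptake, work at 0–4 °C, with calcium and magnesium in your PBS.

1. Cool the cells for 10 minutes.
2. Apply fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA for three 10–20 minute rounds, shielded from light.
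3. Rinse, add 5 mg/mL iodoacetamide for 10 minutes in the dark, and wash.
4. If contamination would affect your conclusions, mask the intact cells for 30 minutes with 25–50 µg/mL free streptavidin in PBS with 1% BSA.
5. Wash five times. Streptavidin carried into the lysate would cost you internalized protein.
6. Extract in reductant-free RIPA for 20 minutes and clear for 10 minutes at 18,000 × g.
7. Dilute 1:4 in PBS with protease inhibitors, bind to streptavidin beads, and wash with detergent and high salt. Release with 150 mM MesNa in PBS with 0.1% Triton X-100.
8. Subtract an identically prepared, never-warmed control from every peptide before calculating ratios, and distrust values close to it.

Measure each condition's surface pool too, because abundance can imitate faster uptake. Recycled and degraded proteins will go unseen.

Masking rests on limited evidence, and labs' results disagree. Adjust the dose on your astrocytes until never-warmed cells resemble unlabeled ones and internal signal is retained. Judge this by staining, as hot SDS can uncover masked biotin.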